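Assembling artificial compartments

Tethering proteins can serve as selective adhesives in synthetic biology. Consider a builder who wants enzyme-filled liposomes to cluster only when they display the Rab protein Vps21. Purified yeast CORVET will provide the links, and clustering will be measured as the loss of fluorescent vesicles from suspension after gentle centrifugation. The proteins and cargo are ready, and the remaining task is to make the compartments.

Build them with about 10 mol% PI3P, since the usual 1–2 mol% supports little CORVET tethering. Take the difference from PC and preserve the whole vacuole-mimic background, because plain dilinoleoyl PC/PE fails even when enriched. In mol%, combine long-chain PI3P (10), dilinoleoyl PC, PE, PS and PA (37.6, 18, 4.4 and 2), soy PI (18), ergosterol (8), diacylglycerol (1) and fluorescent PE (1). This guidance draws on limited work with the yeast complex, so confirm it in your compartments by varying PI3P against PC, with Rab-free vesicles as controls.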